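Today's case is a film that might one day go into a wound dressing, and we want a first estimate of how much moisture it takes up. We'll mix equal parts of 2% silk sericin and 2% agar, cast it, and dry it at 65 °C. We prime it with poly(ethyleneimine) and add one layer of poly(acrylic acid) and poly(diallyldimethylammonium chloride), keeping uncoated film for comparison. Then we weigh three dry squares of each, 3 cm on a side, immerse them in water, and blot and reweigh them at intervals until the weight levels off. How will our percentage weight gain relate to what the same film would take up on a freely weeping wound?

Our plateau weight gain should be a reasonable first estimate of what the film would take up on a freely weeping wound, probably somewhat on the high side. In both settings there is more liquid available than the film can hold, so uptake ends when its network resists further swelling. Wetting from one face on a wound will mainly make it slower to get there.

We might wonder whether plain water is a fair substitute for exudate, which contains roughly 0.15 M salt and is buffered. Highly charged gels swell enormously in water because their trapped counterions draw it in, and they can lose most of that capacity in saline. For this to spoil our estimate, though, charge would have to drive most of the swelling. Half of our film is agar, a nearly neutral polysaccharide whose hydrogen-bonded network takes up water with little regard to salt and limits how far the film can expand. The other half is sericin, which carries a modest net charge but holds much of its water through hydroxyl and other polar groups. Salt may trim its contribution, but we have no reason to expect the collapse seen with a superabsorbent.

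The strongly charged polymers are in the coating, where they largely pair with one another. A primer and one pair of layers make up very little of the mass of a cast film, so even a large change in their swelling would barely move the total. Our uncoated squares will show how much difference the coating treatment makes.

We can therefore go ahead in water. For each square, we subtract the dry weight from the plateau weight, divide by the dry weight and multiply by 100. The mean and spread for each film, reported as uptake in water, give us the approximate capacity we need at this stage.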